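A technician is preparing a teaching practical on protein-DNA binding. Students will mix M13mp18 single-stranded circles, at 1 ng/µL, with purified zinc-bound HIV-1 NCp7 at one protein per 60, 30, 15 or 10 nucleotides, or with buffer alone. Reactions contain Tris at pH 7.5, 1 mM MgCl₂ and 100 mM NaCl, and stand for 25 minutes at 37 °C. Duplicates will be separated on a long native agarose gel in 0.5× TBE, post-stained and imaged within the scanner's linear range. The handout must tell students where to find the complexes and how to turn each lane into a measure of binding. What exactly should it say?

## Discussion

How much protein is there per circle? M13mp18 has about 7,250 nucleotides, so the inputs are roughly 120 to 725 proteins each. That is about 50 to 300 nM NCp7. I expect appreciable binding at this salt concentration. With so many sites, the circles should move as a population, without separate free and bound bands.

Which way will they move? Added mass and positive charge usually slow DNA. But NCp7 is small, and these ratios are below full coating. It also promotes base pairing and compacts flexible single strands. A large, floppy circle that shrinks can pass through agarose more easily. I think this probably outweighs the slowing. Students looking only above the control could then miss real binding.

Could a faster band be degraded DNA? It could, but random cutting should progress to a smear. Restored mobility after protein removal would tell them apart. Could bound DNA seem unshifted? Yes, compaction and charge neutralisation may cancel, especially at higher loading. Aggregates may also stay in the well, and protein can reduce staining. Band loss is therefore a poor measure.

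I am moderately confident of the direction, so the technician should run the series once beforehand, including a sample treated with SDS and proteinase K.

My handout would say this. "Look for complexes slightly ahead of the DNA-only band, because NCp7 can compact the circles. At the highest dose, the shift may level off or reverse. Measure from the well to the intensity-weighted centre of each band. Subtract the mean DNA-only distance, then divide by that distance. Average the duplicates and plot this signed change against proteins per nucleotide. Record material in the well separately. Your value is an index of binding through compaction, and does not give the fraction of DNA bound."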